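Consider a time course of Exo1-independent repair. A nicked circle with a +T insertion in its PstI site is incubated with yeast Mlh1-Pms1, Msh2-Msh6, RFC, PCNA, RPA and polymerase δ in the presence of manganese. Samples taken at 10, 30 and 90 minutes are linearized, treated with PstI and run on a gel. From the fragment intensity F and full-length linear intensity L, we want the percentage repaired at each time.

Equating cleavage, C = 100F/(F + L), with repair would count some molecules that still carry the insertion. PstI nicks their insertion-free strand, and they usually split if Mlh1-Pms1 has incised the other within about five nucleotides.

Let S be the percentage restored by synthesis and N the percentage split without it. Then:

C(complete) = S + N.

Removing only polymerase eliminates S while preserving incision:

C(no polymerase) ≈ N.

Therefore, using samples matched for incubation time:

S ≈ C(complete) − C(no polymerase).

Report both terms. The relation is inexact because polymerase may repair some molecules that would otherwise contribute to N.

Now remove Msh2-Msh6 instead. The endonuclease is no longer recruited, so N falls toward zero. What remains is mainly strand displacement by polymerase δ, which can exceed that in the complete reaction because Msh2-Msh6 suppresses it. Subtracting this value thus misses N and can overcorrect for displacement.

To establish whether S requires mispair recognition, substitute Msh2-Msh6(F337A). It impairs mispair binding while retaining suppression, so the mispair-dependent part of S should disappear.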